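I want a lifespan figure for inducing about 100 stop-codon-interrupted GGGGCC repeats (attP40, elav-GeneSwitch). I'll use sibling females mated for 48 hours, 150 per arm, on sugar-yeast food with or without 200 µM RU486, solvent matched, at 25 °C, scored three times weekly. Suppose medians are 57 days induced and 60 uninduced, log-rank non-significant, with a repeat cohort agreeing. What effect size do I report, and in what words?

The GeneSwitch comparison gets its strength from using genetically matched siblings. It relies on the inducer having little effect of its own on survival, and on the two diets producing substantially different expression. Adult females fed 200 µM RU486 on sugar-yeast food are conventional material for it, but both assumptions deserve a look.

RU486 is not always inert. In some backgrounds it lengthens the life of mated females by opposing the costs of mating, and driver activation can have effects too. To conceal a 20% shortening, however, these would have to extend life by nearly 20%, almost cancelling the toxicity in both cohorts. That is possible, but it is a less economical explanation than little effect of either, particularly with mating limited to 48 hours and controls already reaching a healthy 60 days. An offset of a few days is more plausible, so the small difference should not be assigned specifically to the RNA. Driver-only flies on both foods would measure that offset.

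Leaky expression could also narrow the gap, but it would have to do nearly as much harm as full induction, which fits poorly with that control lifespan. Provided that induction of the transcript is confirmed, a near-null result is reasonable for a construct whose stop codons are designed to prevent production of toxic dipeptide repeats.

The figure to report is a median difference of −3 days, or −5%, which is about one scoring interval. Suitable wording is: "Adult neuronal induction of approximately 100 stop-codon-interrupted GGGGCC repeats did not significantly alter female lifespan (median 57 days with RU486 versus 60 days with vehicle, −5%; 150 flies per arm; log-rank P = …), and a second cohort agreed." A hazard ratio with its confidence interval should accompany this to show how large an effect remains compatible with the data. The result supports no detectable shortening under these conditions, without establishing either a real 5% cost or exactly zero effect.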